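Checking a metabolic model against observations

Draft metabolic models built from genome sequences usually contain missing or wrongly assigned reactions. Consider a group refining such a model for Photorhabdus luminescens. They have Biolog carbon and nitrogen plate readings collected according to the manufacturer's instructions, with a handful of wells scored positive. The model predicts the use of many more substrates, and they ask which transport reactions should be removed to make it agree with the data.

Remove nothing yet, because the negatives may be false. Biolog's standard IF-0a fluid reportedly inhibits Photorhabdus growth and respiration, and tested strains could not use inorganic nitrogen. Repeat the plates in ammonium-free M9 salts with dye, adding 0.05% w/v Casamino Acids for carbon plates or 20 mM D-mannose for nitrogen plates. Since the evidence is narrow, also compare the two fluids with identical cells, dye and both supplements. Weaker color in IF-0a implicates the fluid. Revise the model from the new profiles, remembering that respiration does not prove growth.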